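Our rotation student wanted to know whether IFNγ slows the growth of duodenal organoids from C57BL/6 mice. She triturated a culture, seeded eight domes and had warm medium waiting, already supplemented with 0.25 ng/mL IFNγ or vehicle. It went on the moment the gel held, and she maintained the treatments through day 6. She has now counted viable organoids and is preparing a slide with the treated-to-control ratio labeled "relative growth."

Each counted organoid comes from a torn fragment that survived and established. Immediate IFNγ compromises that step, even at 0.25 ng/mL, whereas the same dose 90 minutes later does not. Her ratio therefore includes injury-dependent toxicity that controls never experience. Six days of treatment also risks stem-cell depletion.

She should repeat with 24 hours in cytokine-free medium, count established organoids, and treat for only four days before restoring plain medium. Day-6 area then measures growth. Running immediate IFNγ and vehicle wells alongside will reveal how much the timing matters in her line.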